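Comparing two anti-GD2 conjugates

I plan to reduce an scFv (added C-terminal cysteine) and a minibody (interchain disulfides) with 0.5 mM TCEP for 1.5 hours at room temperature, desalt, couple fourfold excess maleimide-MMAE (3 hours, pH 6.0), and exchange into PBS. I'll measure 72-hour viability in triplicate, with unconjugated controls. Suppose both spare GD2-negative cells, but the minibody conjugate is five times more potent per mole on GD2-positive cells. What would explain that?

Let's start with where this chemistry comes from. Mild reduction followed by maleimide coupling was worked out on whole IgG. It relies on the reactive cysteines being exposed and far from the binding site, the structural disulfides being buried, and the chains staying together once the hinge is opened. We can check our fragments against each requirement.

Could we be damaging the binding site, particularly in the scFv? Its added cysteine is at the C-terminus, away from the binding loops, and the minibody's hinge cysteines are similarly remote. The disulfides inside folded variable domains are poorly accessible to 0.5 mM TCEP at room temperature without denaturant. To explain a fivefold gap by inactivation alone, we would need to lose roughly 80% of the scFv while sparing the same domains in the minibody. That is unlikely under these conditions.

Would the reduced minibody fall apart? Its CH3 domains pair tightly without covalent links, just as in IgG, so we expect it to remain bivalent.

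Now let's count what each molecule delivers. The scFv has one binding site and carries at most about one MMAE. The minibody has two binding sites and probably carries roughly two to four drugs, depending on its hinge and the coupling yield. Loading alone could therefore give us two- to fourfold, leaving only about 1.25- to 2.5-fold to explain. Individual antibody sites generally bind gangliosides modestly, so gripping two GD2 molecules on a membrane can easily supply that through longer retention and greater uptake.

The likeliest explanation is therefore more MMAE per molecule combined with bivalent binding, and the spared GD2-negative cells support targeted delivery by both. To separate the contributions, we measure each drug-to-protein ratio and replot viability against conjugated MMAE concentration. Any remaining advantage most likely reflects avidity and uptake.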